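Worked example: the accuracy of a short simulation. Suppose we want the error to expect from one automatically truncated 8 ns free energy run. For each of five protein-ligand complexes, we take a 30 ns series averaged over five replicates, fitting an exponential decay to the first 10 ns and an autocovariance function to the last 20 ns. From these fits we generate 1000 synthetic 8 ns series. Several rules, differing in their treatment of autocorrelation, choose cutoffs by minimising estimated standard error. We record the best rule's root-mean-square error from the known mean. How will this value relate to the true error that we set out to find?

The synthetic series inherit their noise from the data used for the fit, and those data are an average of five replicates. Averaging five independent runs divides the autocovariance by five while leaving their shared initial transient intact. Each synthetic series therefore mimics a five-run average, whereas our target is a single run.

At a fixed cutoff, a single run has √5, or about 2.2, times the random error. The total error will not scale exactly, because it also includes residual bias and because noisier data change the chosen cutoff. Persistent offsets between replicates trapped in different conformations are also missed by an autocovariance calculated about the series' own mean. Picking the best rule adds little optimism, since 1000 series fix each error to within a few percent.

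To model one run, we should fit the autocovariance to individual replicates and include the variation between them. As calculated, the value will underestimate the true error, by roughly twofold if noise dominates and potentially more if replicates sample different states.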